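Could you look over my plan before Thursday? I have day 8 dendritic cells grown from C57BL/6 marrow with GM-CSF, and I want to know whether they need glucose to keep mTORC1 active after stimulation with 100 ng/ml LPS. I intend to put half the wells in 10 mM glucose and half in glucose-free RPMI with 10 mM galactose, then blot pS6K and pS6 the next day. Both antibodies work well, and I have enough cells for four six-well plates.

The change that matters most is to add wells with less glucose and no replacement sugar. In galactose, activated dendritic cells stop making the nitric oxide that normally blocks their respiration. Their mitochondria then supply enough ATP to keep AMPK off, so mTORC1 stays on. Your two lanes would probably match even though glucose shortage does inhibit mTORC1.

1. Give all the cells LPS in normal medium for 8 hours, since early activation needs glycolysis.
2. Wash them and switch to glucose-free RPMI with dialysed serum, adding glucose to 10, 5, 2, 1 or 0 mM. This series will locate your mTORC1 threshold.
3. Alongside, run 10 mM galactose alone, 10 mM of each sugar together, and 10 mM glucose with 20 nM rapamycin. The mixture should resemble glucose alone, which excludes direct galactose effects. Rapamycin shows the signal with mTORC1 off.
4. Harvest about 20 hours later, checking viability in every condition.
5. Blot pS6K, pS6, HIF1α and the AMPK readout pACC. Look for pACC rising as pS6K and pS6 fall in viable, low-glucose cells. In galactose, expect those three to stay near control levels.
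6. Verify HIF1α activity with Phd3 mRNA, because Hif1a mRNA does not track the protein. Expect to lose HIF1α both in galactose and at 2 mM glucose or below. It has a separate glucose requirement, so its loss does not prove mTORC1 inhibition.
7. In parallel wells, confirm that galactose lowers glycolysis (basal acidification minus acidification after 2-deoxyglucose) and raises ATP-linked respiration (basal oxygen consumption minus consumption after oligomycin).

These expectations rest on qualitative blots in this one culture system about a day after activation. If you add harvests in the first few hours, measure pACC there before assuming the same pattern.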